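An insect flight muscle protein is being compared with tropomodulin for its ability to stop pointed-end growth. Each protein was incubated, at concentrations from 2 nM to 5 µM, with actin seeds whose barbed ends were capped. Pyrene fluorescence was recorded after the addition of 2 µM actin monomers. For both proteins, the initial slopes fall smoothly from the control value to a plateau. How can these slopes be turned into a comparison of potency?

Potency against growth can be badly underestimated when it is inferred from shrinking filaments, because preventing subunit loss may take far more capper than blocking addition. Here, 2 µM monomer exceeds the pointed-end critical concentration of about 0.6 µM. The slopes already measure growth, so the ordinary saturation analysis applies.

Let N pointed ends each grow at rate v when free. The control slope is proportional to N·v.

At capper concentration c, equilibrium binding to one site occupies a fraction θ = c/(K + c) of the ends. This assumes that ends are too scarce to deplete the free capper.

If occupancy reduces an end's growth by a fraction A, the slope becomes proportional to N·v·[(1 − θ) + (1 − A)·θ], which equals N·v·(1 − A·θ).

Dividing by the control cancels N, v, and the fluorescence scale, leaving the relative rate:

r = 1 − A·c/(K + c).

Fit this to each titration. The lower K identifies the more potent growth inhibitor, and A shows how complete its block is. Because binding was inferred from rates, call K an apparent dissociation constant.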